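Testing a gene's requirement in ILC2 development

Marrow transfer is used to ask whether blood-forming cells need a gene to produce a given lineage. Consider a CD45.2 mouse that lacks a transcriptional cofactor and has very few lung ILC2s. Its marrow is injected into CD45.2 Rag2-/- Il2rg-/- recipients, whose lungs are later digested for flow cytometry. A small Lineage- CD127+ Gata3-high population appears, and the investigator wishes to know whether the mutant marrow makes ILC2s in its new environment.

Count these cells as donor ILC2s only if they also express ST2 and CD25 and clearly exceed the level in untransplanted hosts. Although described as ILC-deficient, the recipient strain can keep a few immature Lineage- CD127+ lung cells. Some are Gata3-high, but they lack ST2 and CD25. They matter little after strong reconstitution, yet can make up the whole of a small population and conceal a complete block.

The evidence comes from descriptive cytometry of unirradiated lungs, and laboratories' findings differ. Measure the background in your own colony and tissue as part of the following procedure.

1. Choose hosts that differ from all donors by a reporter or congenic allele whenever possible. This settles origin, although maturity must still be shown. A CD45.1 competitor does not distinguish a CD45.2 donor from a CD45.2 host.

2. Prepare mutant recipients, wild-type recipients, and hosts given no marrow. Condition and stain them alike, since residual cells may survive irradiation. One suitable schedule is 200 cGy twice, four hours apart, followed by two million marrow cells the next day and analysis after six weeks.

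3. Select Lineage- CD127+ Gata3-high RORγt- events, then the ST2+ CD25+ subset. This is the decisive gate. It should contain almost nothing in untransplanted animals and a distinct population in wild-type recipients. Record both absolute numbers and frequencies. Uniformity among recipients does not establish origin, because background can be uniform too.

4. Demonstrate engraftment separately, for instance by finding donor B or T cells, particularly when hosts were not irradiated.

5. Classify Gata3-high cells without the maturity markers as unresolved. They may belong to the host, or be donor cells that have stalled or changed their marker expression. Determine their source by donor label or by sorting and genotyping.

6. In competitive designs, calculate CD45.2/CD45.1 ratios of counts and marker intensities in each animal's mature gate. Compare them with ratios from chimeras made with two wild-type marrows. Match conditioning and harvest time, because both influence which marrow is favored.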